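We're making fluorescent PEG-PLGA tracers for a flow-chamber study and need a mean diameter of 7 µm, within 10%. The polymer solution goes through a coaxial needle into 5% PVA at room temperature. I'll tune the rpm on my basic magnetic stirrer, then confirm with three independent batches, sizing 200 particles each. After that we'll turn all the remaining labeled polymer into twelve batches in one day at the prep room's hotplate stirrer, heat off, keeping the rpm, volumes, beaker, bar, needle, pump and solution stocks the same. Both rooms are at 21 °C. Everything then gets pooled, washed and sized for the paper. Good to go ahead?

Three confirming batches will show that a particular setting on the basic stirrer gives 7 µm particles. Carrying an rpm value elsewhere works when the geometry, fluids and actual rotation speed are preserved. The beaker, bar, volumes, needle, pump and stocks cover the first two, and with both rooms at 21 °C and the heat off, viscosity and evaporation should be similar.

Is the actual speed preserved? A basic stirrer often has a nominal scale and no feedback, so its speed under load may differ from the setting. The hotplate may regulate its motor differently. Even with accurate displays, the bar is driven through a magnetic coupling whose strength depends on the magnet and its distance below the plate. In viscous 5% PVA, a bar that runs smoothly on one unit can wobble or decouple on another.

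How much difference would matter? For turbulent breakup, droplet diameter varies roughly as speed to the power of minus 1.2, and for drops sheared from a needle it also falls with speed. A mismatch of around 8 to 10% could therefore consume the whole tolerance, and that is plausible between two unrelated stirrers. The coaxial needle might set some of the size independently, but rpm is the variable being used to tune it, so that offers little protection.

Counting error is less worrying. Even with a 30% spread in diameter, 200 particles give a standard error near 2%, and three batches reasonably sample repeatability. The trouble is that all this evidence would describe a machine that makes none of the final product. The first measurement from the hotplate would come after all the labeled polymer was spent, and pooling cannot average away a shift shared by twelve batches.

Move the tuning and the three confirming batches to the prep room's hotplate stirrer, which costs no additional polymer. If their means fall between 6.3 and 7.7 µm, make the twelve on that same unit at that setting. If they do not, retune there before committing the rest.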